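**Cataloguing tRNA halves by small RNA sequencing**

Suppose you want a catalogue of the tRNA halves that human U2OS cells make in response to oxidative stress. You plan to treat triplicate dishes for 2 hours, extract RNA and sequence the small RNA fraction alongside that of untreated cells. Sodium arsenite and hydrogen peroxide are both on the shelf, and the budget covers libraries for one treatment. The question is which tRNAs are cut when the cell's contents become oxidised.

A catalogue made with whichever bottle is nearest could be almost empty or wrongly titled. In U2OS cells treated for 2 hours, 1 mM peroxide produces few or no halves. Arsenite at 500 µM produces them, but the antioxidant N-acetylcysteine (NAC) does not reduce them, so their formation is likely independent of oxidation. Menadione at 100 µM yields more halves than arsenite, and NAC abolishes them.

Menadione is therefore the default. Because results differ between laboratories, confirm the choice before making libraries.

1. Prepare dishes with vehicle, 100 µM menadione, 500 µM sodium arsenite or 1 mM hydrogen peroxide, each with and without 5 mM NAC.
2. Include a ninth condition, menadione with a non-thiol antioxidant. NAC is a thiol and might protect cells simply by reacting with menadione, so its effect cannot prove that oxidation is involved. Do not choose ascorbate, which generates peroxide with menadione.
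3. Treat for 2 hours and record viability in every condition.
4. Extract RNA, separate equal amounts on a denaturing gel and probe a northern blot for 5′ tRNA-Gly-GCC halves.
5. Look for a strong menadione band that disappears with NAC, an arsenite band that persists with NAC, and little or nothing from peroxide. If you see another pattern, or the cells die, adjust dose and time and let your own blot determine the stressor.

Mixing agents to obtain more material offers no advantage. Menadione alone gives as much as menadione with arsenite, while peroxide with arsenite produces extra bands that would complicate the catalogue.

Reserve the description "oxidation-driven" for cleavage that the non-thiol antioxidant also blocks, and otherwise call the halves menadione-induced. Once the expected pattern appears in viable cells, spend the sequencing budget on 100 µM menadione for 2 hours and its vehicle control.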